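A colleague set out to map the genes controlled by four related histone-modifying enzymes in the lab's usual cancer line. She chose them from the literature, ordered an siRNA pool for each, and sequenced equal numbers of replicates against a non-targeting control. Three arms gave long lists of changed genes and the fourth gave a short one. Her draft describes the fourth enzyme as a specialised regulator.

The draft first needs evidence that these cells express the fourth enzyme, since off-target effects and noise alone can yield a short list. Literature support is insufficient: despite reported NSD1 phenotypes, HepG2 has about a hundredfold less NSD1 mRNA than TBP mRNA, or lower still. She should compare each target with TBP in her control libraries, then test her stock by RT-qPCR and western beside an expressing line. If the enzyme is undetectable, she should withdraw the claim. Next time, these checks should come before any libraries are assigned.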